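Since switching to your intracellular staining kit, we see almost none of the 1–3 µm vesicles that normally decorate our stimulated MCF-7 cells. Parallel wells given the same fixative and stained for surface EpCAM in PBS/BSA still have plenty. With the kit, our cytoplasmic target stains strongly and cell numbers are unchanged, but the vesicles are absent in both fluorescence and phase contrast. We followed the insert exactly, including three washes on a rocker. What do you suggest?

The detergent in the permeabilization buffer is most likely dissolving or detaching your vesicles. Formaldehyde fixes lipids poorly, so even very dilute detergent can remove large vesicles while the cells stay put. Rocking may add to the loss, particularly if your EpCAM wells were washed without it.

To separate the two, compare four fixed wells given kit buffer or PBS/BSA, each with and without rocking. Photograph the same fields in phase contrast after every step. Loss in stationary kit buffer implicates the detergent, while loss in rocked PBS/BSA points to shear.

If it's the detergent, replace our buffer with 0.0015% SDS plus 0.0006% Triton X-100 in PBS for eight minutes at room temperature. Wash once, gently, and keep later solutions detergent-free. This is a macrophage recipe, so check retention and staining on MCF-7. Alternatively, try 0.02 to 0.05% saponin in PBS/BSA, keeping it in the antibody solutions because its effect is reversible. Use the lowest concentration that still reveals your target. It also helps to stain EpCAM first and refix in 2 to 4% formaldehyde for ten minutes before permeabilizing. If it's shear, use stationary five-minute washes, pipette down the wall and never drain the well completely. Even gentle staining can remove many vesicles, so treat stained counts as lower bounds.

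Should they still disappear, add 0.05 to 0.1% glutaraldehyde to the fixative, quench its autofluorescence with fresh 1 mg/mL sodium borohydride, and check that your epitope survives. If you don't need to see the target inside the vesicles, simply image them before permeabilization and return to those fields after staining.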